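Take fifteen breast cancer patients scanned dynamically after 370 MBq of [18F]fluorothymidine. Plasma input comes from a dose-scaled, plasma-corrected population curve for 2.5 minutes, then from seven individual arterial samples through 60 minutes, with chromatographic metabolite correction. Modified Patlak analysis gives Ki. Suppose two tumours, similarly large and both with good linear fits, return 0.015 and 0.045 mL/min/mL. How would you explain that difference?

We would read this as the second tumour trapping fluorothymidine about three times as fast as the first, for a given plasma concentration. The tracer is retained once thymidine kinase 1 phosphorylates it, and this enzyme is most active around S phase, so the higher Ki points to greater thymidine salvage and, most likely, a larger proliferating fraction. Similar sizes make unequal partial-volume losses an unlikely explanation, and metabolite correction allows for differences in how the patients break down the tracer.

We might wonder about the first 2.5 minutes, since the population curve will not match either patient's bolus peak exactly. Good linear fits would not exclude a bias from this. However, Patlak analysis uses the later plasma concentrations, which we measured individually, and the running integral of the input. The peak matters only through its contribution to that integral, and its exact shape and timing hardly matter at all.

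Suppose, as a rough estimate, that the borrowed segment supplies a quarter to a third of the area accumulated over the hour, and that it is wrong by 20–30% in one patient. The total area is then wrong by about 5–10%, and we would expect an error of broadly similar size in Ki. Even allowing 15% errors in opposite directions, the true values would be about 0.018 and 0.039 mL/min/mL, still more than twofold apart. To erase the gap, the early area would have to be wrong severalfold, which is implausible for a normally delivered bolus of known dose.

The straightforward reading therefore holds. The tumours really differ in net fluorothymidine uptake, by roughly threefold, and the one at 0.045 mL/min/mL is probably the more proliferative.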